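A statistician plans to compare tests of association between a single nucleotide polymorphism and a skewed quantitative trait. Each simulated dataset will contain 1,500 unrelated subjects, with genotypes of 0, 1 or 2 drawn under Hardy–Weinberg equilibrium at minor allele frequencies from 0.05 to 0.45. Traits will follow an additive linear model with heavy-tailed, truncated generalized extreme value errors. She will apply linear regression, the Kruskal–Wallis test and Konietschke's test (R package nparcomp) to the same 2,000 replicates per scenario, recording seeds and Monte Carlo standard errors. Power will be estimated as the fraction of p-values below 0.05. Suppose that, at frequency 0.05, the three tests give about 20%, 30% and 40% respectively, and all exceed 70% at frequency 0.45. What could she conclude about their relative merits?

At frequency 0.05, the expected number of minor-allele homozygotes is only 1,500 × 0.05² = 3.75, and about 11% of datasets will contain one or none. Konietschke's test estimates rank effects and their variances from the individual groups. With so few observations, those variances are unstable and can be far too small, so it is likely to reject well over 5% of the time with no association.

Its 40% therefore cannot be read as superior power. Monte Carlo error is only about one percentage point, but more replicates would not remove excess false positives. Kruskal–Wallis uses a pooled null variance and should stay near its nominal level, so its advantage over regression is more credible with heavy-tailed errors. At frequency 0.45, every group contains hundreds of subjects and all three tests should be well calibrated, although exceeding 70% does not rank them.

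She should simulate zero genetic effect at each frequency, report type I error and failed runs, and compare power using empirically calibrated 5% thresholds. Konietschke's apparent lead may then shrink or reverse.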